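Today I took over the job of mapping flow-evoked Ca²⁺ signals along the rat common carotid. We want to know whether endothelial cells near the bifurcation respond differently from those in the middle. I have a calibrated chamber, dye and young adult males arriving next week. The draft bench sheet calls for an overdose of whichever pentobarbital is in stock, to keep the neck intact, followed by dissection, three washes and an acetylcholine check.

I need to change that first step. Pentoject can leave almost no cells responding to flow, although Euthatal does not, so I cannot treat the bottles as interchangeable. Three washes would not rescue the artery, and it would still pass the acetylcholine check. I will use rising CO₂ at our approved rate and confirm death by femoral exsanguination, which also protects the neck. The evidence on brands is narrow, so if we must inject, I will first test our particular product against CO₂ in a few rats, judging it by responses to flow alone.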